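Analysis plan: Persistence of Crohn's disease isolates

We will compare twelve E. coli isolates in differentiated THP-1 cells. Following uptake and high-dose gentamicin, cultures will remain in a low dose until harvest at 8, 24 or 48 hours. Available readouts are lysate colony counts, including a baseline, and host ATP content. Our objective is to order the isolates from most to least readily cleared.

Because bacteria leaving macrophages alive die in gentamicin, lysates alone could overstate clearance. Normal ATP values will not exclude this, since a few ejecting cells barely affect a whole well.

Each harvest will therefore end with two antibiotic-free hours, using dedicated wells. We will wash twice, plate the second wash to detect residual bacteria, and add drug-free medium. Afterwards we will plate the complete supernatant (S) and the matching lysate (L).

Beforehand, macrophage-free supernatant from every isolate will be incubated and plated every 20 minutes. Multiplication within two hours will trigger a shorter window, in which we will confirm that release remains detectable. Growth this early is uncertain, and optical density is too insensitive to exclude it.

With L0 as baseline, isolates will be ranked by retention, L/L0, alongside release, S/(S+L), and total recovery, (S+L)/L0. Low retention will be considered consistent with clearance only where release is also low. An unchanged order after adding S will not establish absence of bias, because earlier departures go uncounted. If release stays uniformly low, the conventional ranking will stand.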